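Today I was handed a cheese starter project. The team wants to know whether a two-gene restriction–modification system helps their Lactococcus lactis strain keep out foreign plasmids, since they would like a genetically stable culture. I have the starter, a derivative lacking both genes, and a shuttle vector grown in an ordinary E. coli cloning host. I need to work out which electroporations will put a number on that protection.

Most people would first compare the two strains directly. But I cannot assume their other barriers match: without the methyltransferase, a silenced nuclease targeting methylated DNA might switch on, making strong protection look negligible. I need a mutant lacking only endonuclease activity. Its transformants per microgram divided by the starter's, with unprotected vector, will be my number. I don't know whether this strain has such a nuclease, so I'll give the double deletion vector from itself, the starter and E. coli. If methylated preparations fare worse, and restoring the methyltransferase rescues them, I'll suspect exchanged barriers.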